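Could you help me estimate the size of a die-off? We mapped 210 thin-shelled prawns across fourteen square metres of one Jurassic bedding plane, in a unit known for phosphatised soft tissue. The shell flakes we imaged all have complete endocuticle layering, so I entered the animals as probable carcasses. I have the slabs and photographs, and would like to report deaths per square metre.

Your estimate depends most on how many of those prawns are carcasses, and that is still unknown. The layering criterion comes from lobsters. Thin prawn shells can be shed with their finest inner laminae intact, so withdraw "probable carcass". Few moults have been examined, and there is no error rate with which to correct your count.

1. Confirm that muscle is routinely preserved in comparable prawns at this horizon. Otherwise, empty bodies cannot be read as moults.
2. Inspect every slab in ordinary light and at 365 nm. Count prawns containing muscle as carcasses.
3. Verify empty bodies by taking spectra at several spots and comparing them with known muscle and shell from the unit, since both luminesce.
4. Count well-exposed, verified empty bodies as moults. Loss of the carapace alone strengthens the call, provided the bed records calm water and quick covering. Keep the others indeterminate.

Report carcasses divided by fourteen as the minimum density, and carcasses plus indeterminates divided by fourteen as the maximum among your mapped fossils. If moults dominate, the surface may record no die-off at all.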